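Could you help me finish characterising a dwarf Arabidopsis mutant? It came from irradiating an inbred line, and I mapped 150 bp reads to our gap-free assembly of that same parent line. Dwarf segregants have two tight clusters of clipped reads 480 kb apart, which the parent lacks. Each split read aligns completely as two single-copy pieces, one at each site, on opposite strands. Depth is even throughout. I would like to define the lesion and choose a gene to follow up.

What stands out is that every base of your split reads has a unique home in the parent's own assembly. Clipping can mislead when a carrier has sequence the reference lacks, since those reads may be parked on a similar repeat at an undisturbed locus. You have no leftover sequence and no repeat to attract it, so take the clusters as breakpoints. The strand switch and level depth indicate an inversion of about 480 kb.

1. Assemble the split reads at each end to get exact junction coordinates, noting any few bases lost during repair.
2. Confirm both junctions by ordinary PCR and Sanger sequencing. The new junctions should amplify from mutants, and the original arrangement from the parent.
3. Use those primers to check that the inversion tracks dwarfism in your segregating family.
4. Look first at genes cut by either break or separated from their promoters.
5. Test the best candidate with an independent mutant allele or, if the trait is recessive, by complementation.

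You can order the junction primers now.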